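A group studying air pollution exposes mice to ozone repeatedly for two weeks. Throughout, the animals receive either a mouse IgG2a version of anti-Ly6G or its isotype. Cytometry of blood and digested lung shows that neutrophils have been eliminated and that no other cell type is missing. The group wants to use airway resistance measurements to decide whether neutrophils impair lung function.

**1. Why is this validation incomplete?**

It looks only for losses. The antibody can also boost monocytes, which might mask or create an airway effect. Evidence is limited and mainly concerns skin, so lungs need checking directly.

**2. What should be measured?**

Count neutrophils and monocytes per microliter and per lung, without gating on Ly6G, and compare them with ozone-exposed isotype controls.

**3. What follows a monocyte increase?**

Before interpreting resistance, repeat with an alternative such as the weaker rat 1A8, confirming that it substantially reduces lung neutrophils and leaves monocytes unchanged.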